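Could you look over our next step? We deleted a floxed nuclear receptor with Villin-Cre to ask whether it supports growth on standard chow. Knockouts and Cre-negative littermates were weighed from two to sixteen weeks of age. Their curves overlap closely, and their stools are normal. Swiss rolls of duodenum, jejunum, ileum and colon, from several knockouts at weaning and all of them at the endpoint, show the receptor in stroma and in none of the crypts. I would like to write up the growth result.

Go ahead with the littermate comparison and report that you detected no growth defect on standard chow. Fit weight against age, genotype and their interaction, accounting for sex, litter and repeated measurements. Give the genotype difference with its confidence interval, so readers can see how large a deficit remains plausible.

A healthy conditional knockout becomes hard to interpret when some crypts avoid recombination. They keep supplying normal epithelium, which may absorb and secrete enough to sustain the animal. That situation calls for a fully deleting driver before any conclusion about growth. Findings on this masking differ between laboratories, so it has to be checked by staining for each pairing of driver and allele.

Your Swiss rolls already provide that check. The receptor is missing from crypts in all four segments, both early and late, and the positive stroma shows that the stain worked. There is no detectable normal epithelium to do the compensating, so you have no reason to import another line. Put the images and crypt counts beside the weight curves and submit.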